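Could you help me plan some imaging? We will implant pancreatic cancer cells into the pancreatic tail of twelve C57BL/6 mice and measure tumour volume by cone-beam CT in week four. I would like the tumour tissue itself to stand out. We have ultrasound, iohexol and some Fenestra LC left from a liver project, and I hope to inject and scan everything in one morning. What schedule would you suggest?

Book two consecutive days. Fenestra LC accumulates in spontaneous pancreatic tumours, but their outline is still unclear an hour after injection. They are patchily bright at 24 hours, so a single morning could persuade you that a useful agent had failed.

That uptake is known for primary KPC tumours on SARRP cone-beam CT. Yours are transplants, so check it first.

1. Choose a few mice with tumours confirmed by ultrasound, and take baseline scans.
2. Give Fenestra LC intravenously, starting with the supplier's dose.
3. Rescan 24 hours later. Identify the liver and spleen by shape and position, since both will brighten.
4. Excise each tumour and scan it beside liver, kidney and adjacent tissue.

Should the grafts fail to enhance, you can outline the mass found on ultrasound by scanning about eight minutes after 250 µl of intraperitoneal iohexol.

Once you see that enhancement matches the graft and separates it from its neighbours, inject the cohort the day before imaging. Measure each mass in full, including its dim patches, which a brightness threshold could drop.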